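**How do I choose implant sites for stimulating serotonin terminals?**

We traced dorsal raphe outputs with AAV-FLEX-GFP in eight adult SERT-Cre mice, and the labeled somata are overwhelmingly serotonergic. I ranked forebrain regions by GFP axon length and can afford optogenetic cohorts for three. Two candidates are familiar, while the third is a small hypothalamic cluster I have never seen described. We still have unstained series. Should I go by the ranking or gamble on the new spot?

First confirm that the GFP axons at each candidate site are themselves serotonergic, because both your ranking and your new spot depend on it. FLEX vectors can express without Cre, and most neurons in the dorsal raphe are of other types. A handful could supply your cluster while barely affecting the soma count. You might then spend a cohort on a serotonin projection that is not there.

1. Set aside a series covering the injection and all candidates.
2. Stain an adjacent series for GFP with nickel-enhanced DAB. Look for winding, beaded axons, since smooth, straight ones are probably passing through.
3. Incubate the reserved series for 48 hours at 4°C in PBS with 0.2% gelatin and 0.25% Triton, containing chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000).
4. Add spectrally separate donkey secondaries (1:200) for two hours at room temperature. Titrate until thin serotonin axons stand out.
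5. Image every field as a confocal stack with a 63×/1.4 objective at one Airy unit. **Count a fiber only when SERT or serotonin stays with it over successive planes.** Unrelated axons often touch by chance.
6. Divide colabeled GFP length by total GFP length for each site and mouse. Keep GFP-only fibers in an unconfirmed column, as some may be weakly stained serotonin axons.
7. Check staining against nearby GFP-negative serotonin fibers at matching depth, and inspect the same sites in injected Cre-negative mice.
8. Define the source from the labeled cell bodies, because virus travels farther than co-injected beads.

Now rank the confirmed terminal fields by colabeled length. Your familiar targets will probably survive, since stray axons tend to make up only about 1–10% of ascending label. That estimate rests mainly on lox-stop-lox vectors, so trust your own FLEX measurements over it. The hypothalamic cluster is a reasonable implant site if it passes across animals.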